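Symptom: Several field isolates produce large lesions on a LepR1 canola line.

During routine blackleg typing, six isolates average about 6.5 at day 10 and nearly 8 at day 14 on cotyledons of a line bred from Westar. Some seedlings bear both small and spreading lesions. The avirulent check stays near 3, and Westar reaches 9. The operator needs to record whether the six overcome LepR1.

Possible causes: The isolates may be virulent, or this host may express LepR1 too weakly to contain them. A cutoff of 6 cannot distinguish these cases. Mixed lesions hint at weak expression, as does early restriction followed by collapse. The good check settles nothing, because a weak host can contain one avirulent isolate and succumb to another.

Remedy: Repeat the assay with LepR1 in a strongly expressing background.

1. Mark the six as undetermined, and report no breakdown.
2. Obtain verified, homozygous Topas-LepR1 seed and its Topas parent.
3. Confirm that several avirulent checks give roughly 2–5 on the differential and that a virulent check exceeds 8.
4. Inoculate both lines with each isolate, and examine about 32 lesions across eight seedlings on days 10 and 14.
5. Rerun any isolate that does not pass about 8 on Topas.
6. Record avirulence where the differential clearly resists, and virulence where it approaches Topas.

Cautions: Reading the original line earlier will not suffice, since avirulent isolates may already exceed 6. These ranges rest on limited evidence, so take cutoffs from your own checks.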